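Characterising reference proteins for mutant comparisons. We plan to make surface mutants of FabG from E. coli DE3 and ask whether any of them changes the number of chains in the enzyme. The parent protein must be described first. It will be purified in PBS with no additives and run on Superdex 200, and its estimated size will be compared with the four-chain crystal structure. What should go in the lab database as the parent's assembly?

An elution volume can fit the wrong subunit count: unreduced DE3 FabG looks tetrameric on this column but is predominantly hexameric.

1. Inspect the parent's sequence, because the hexamer's disulfide requires the strain-specific Cys167.
2. Compare 10 µg on SDS-PAGE with and without β-mercaptoethanol, because reduction removes disulfide-linked upper bands.
3. Collect native mass spectra across 0.15–40 µM and mass photometry near 100 nM, because both reveal the hexamer. Include DTT-treated samples if a band disappeared.
4. Divide each mass by the chain mass, and log those counts as the baseline, with their conditions.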